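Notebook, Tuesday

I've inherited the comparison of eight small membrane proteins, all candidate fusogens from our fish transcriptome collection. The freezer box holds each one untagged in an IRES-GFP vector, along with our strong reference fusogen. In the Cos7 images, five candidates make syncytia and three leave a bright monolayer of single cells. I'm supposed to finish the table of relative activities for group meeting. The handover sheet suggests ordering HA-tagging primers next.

Can I enter three zeros? Not yet. The downstream cassette can conceal a weak fusogen, and brightness only tells me that GFP is being translated. Our reference could be strong enough to fuse regardless. The evidence for this effect is limited and its mechanism is unsettled, so I need a direct comparison.

The first primers I order will therefore put each untagged ORF alone on its transcript, in a common backbone. I need all eight because the table ranks them. HA can wait, since adding it now would give me two possible artifacts to untangle.

I'll run old and new plasmids together in Cos7 at 18 and 48 hours, with empty vector, the reference, and GFP in separate wells. After staining nuclei and F-actin, I'll count syncytia and size at least 30 per active construct across four wells, averaging two diameters each, then run Kruskal-Wallis and Dunn's tests.

The new plasmids decide the table. Anything reproducibly rescued is fusogenic with construct-dependent detection. Anything still blank gets "no detectable fusion here" and checks of expression and surface delivery.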